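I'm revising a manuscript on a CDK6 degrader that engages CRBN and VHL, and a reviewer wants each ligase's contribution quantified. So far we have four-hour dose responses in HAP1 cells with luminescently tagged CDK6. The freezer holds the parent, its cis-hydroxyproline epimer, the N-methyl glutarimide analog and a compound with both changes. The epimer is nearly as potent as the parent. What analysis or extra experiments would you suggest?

The natural first move is to divide the epimer's half-maximal degradation concentration by the parent's and call that the VHL effect. That works only if both reach the same level inside cells. An epimer with better exposure can compensate through CRBN, giving a ratio near one although VHL matters greatly. I would build the revision this way.

1. Make the main figure a comparison of the parent in wild-type HAP1 and matched lines lacking VHL or CRBN. Use more than one clone so that a clonal quirk doesn't magnify the answer. If time is short, compete with 20 µM VH298 or pomalidomide, added beforehand, and show that each disables a corresponding single-ligase degrader.

2. Read those plates kinetically. For every dose, fit fractional CDK6 signal to F(t) = 1 − Dmax × (1 − exp(−λt)), which gives the extent, Dmax, and the rate, λ. Graph λ against dose without the hook region to get its ceiling, λmax. When the two knockout ceilings total the wild-type ceiling, the ligases look additive, and each knockout's relative rate estimates the remaining ligase's share. Claim no detectable VHL benefit only if both rate and potency survive its deletion.

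3. Show parent and epimer together in the line lacking VHL. They ought to coincide. A leftward epimer curve tells the reviewer that the pair differs in something besides VHL recruitment.

4. Probe that difference by CRBN NanoBRET, reporting R = IC50(live)/IC50(lysed) with live readings at two, four and six hours, because a small separation can widen. Similar lysed values with a lower epimer R favor increased availability. Present this as an inference about your pair, as the wider evidence is thin.

5. Use your analogs as negative controls. The epimer should fail without CRBN, the N-methyl compound without VHL, and the double mutant of the molecule in all lines. Judge them by CDK6 abundance, since merely inhibiting CDK6 can restrict growth.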